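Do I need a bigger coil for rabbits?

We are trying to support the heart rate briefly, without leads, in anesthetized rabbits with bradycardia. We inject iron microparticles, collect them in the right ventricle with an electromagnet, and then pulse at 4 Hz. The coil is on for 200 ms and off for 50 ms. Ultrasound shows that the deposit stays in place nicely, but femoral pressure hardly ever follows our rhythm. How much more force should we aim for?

Change your timing before you buy a coil. Your field is on for four fifths of the cycle, which keeps the deposit in place but probably leaves it too little time to loosen. The heart seems to respond to particles accelerating into its wall, so a static force calculation cannot tell you whether you will pace.

At 4 Hz, try square pulses with 40 ms on and 210 ms completely off. Gather the iron first under steady current, continuing for 30–60 seconds after injection, then pulse at twice that current. Do not fill the gaps with a holding current, as even a modest one can all but eliminate capture. You will have to tolerate losing some iron.

Check with a current probe that you really reach zero. Each edge takes roughly inductance × current change / driver voltage, and about 20 ms is fast enough. A low-coercivity core lets the field vanish along with the current.

These starting values rest on limited rat work, so test them in your rabbits. Switch from the old timing to the new without adding particles, and watch femoral pressure, since the ECG will be distorted. If beats lock on, timing was your problem.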